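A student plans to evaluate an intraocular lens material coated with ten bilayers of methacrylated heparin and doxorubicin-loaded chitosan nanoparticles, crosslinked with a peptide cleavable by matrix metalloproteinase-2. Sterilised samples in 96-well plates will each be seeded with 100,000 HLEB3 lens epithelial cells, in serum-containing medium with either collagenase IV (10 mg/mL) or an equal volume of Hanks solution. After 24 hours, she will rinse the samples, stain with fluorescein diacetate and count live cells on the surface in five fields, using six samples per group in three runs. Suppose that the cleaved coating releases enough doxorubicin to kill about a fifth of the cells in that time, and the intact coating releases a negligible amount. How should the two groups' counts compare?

The obvious expectation is that collagenase cleaves the coating, releases doxorubicin and leaves about 80% as many live cells as in the Hanks group.

That assumes the enzyme acts only on the coating. However, 10 mg/mL is roughly five to ten times a usual tissue-dissociation concentration, and it is present for 24 hours while the cells are trying to attach. Collagenase IV is a crude bacterial preparation that digests collagen and contains other proteases that attack adhesion proteins. Serum dampens some of those activities, but does not reliably stop the collagenase. Many cells are therefore likely to attach poorly, detach or be damaged, and the rinse will remove loose cells whether they are alive or dead. Only the enzyme group suffers this loss, which pushes in the same direction as doxorubicin and could easily exceed its 20% effect. Replication will not separate the two.

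She should include the same coating without doxorubicin, with and without collagenase, to measure the loss caused by the enzyme and the altered surface. A cleaner test would be to digest the coatings without cells, remove the enzyme by ultrafiltration and apply the released material to attached cells, using drug-free digests as controls.

The collagenase group will probably fall well below 80% of the Hanks count, possibly with few cells remaining, and the difference cannot be attributed to doxorubicin from these two groups alone.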